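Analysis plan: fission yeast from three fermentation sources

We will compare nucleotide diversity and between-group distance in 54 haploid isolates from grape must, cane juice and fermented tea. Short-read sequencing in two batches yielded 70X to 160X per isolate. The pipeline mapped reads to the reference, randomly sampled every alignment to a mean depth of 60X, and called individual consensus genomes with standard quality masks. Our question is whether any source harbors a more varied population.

Unequal depth distorts such comparisons when shallower genomes miss variants and appear too close to the reference, which calls for selecting genomes by depth. Here every consensus was called at 60X, so the differing raw yields never reached the caller. We will therefore analyze all 54 isolates conventionally, without a depth cutoff or correction. Each pair's distance will be its differences divided by the sites called in both isolates, including invariant sites. Means within sources will give π, and means between sources will give Dxy.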